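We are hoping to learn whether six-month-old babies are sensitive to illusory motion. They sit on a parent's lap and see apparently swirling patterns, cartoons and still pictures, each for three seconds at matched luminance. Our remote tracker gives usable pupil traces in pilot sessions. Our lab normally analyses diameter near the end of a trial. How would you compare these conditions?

Take the baseline-corrected mean from picture onset to offset. Adult responses can diverge by 350-500 ms, with illusions briefly constricting the pupil, so an end-of-trial measure may catch only recovery. Also fit a straight line to diameter over roughly 400-650 ms and compare slopes within babies; negative slopes indicate constriction. That interval is uncertain even for adults, so adjust it using your pilots. Include non-swirling patterns with matching luminance, colours, shapes, contrast and spatial frequency, because a dip could reflect image properties as well as perception.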